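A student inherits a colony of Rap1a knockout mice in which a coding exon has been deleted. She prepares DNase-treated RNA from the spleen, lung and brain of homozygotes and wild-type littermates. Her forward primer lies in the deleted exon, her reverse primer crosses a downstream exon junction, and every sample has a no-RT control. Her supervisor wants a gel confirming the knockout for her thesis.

Question 1. Should she expect blank knockout lanes?

No. She should be ready for wild-type-sized bands even in true nulls. Mouse Rap1a has two transcribed retrocopies, which are spliced mRNAs reinserted elsewhere as DNA. They survive the knockout and closely resemble the parent, so they can supply both primer sites, including the junction. DNase and no-RT controls deal with their DNA but leave their RNA to be amplified.

Question 2. What should she do before running the gel?

She should search the genome with the spliced mRNA for intronless matches, as she would for any gene. The search should cover other genes' introns and alternative assemblies, and a copy missing from expression databases may still be transcribed. Without sequence resources, she could test intron-spanning primers on genomic DNA, where a cDNA-sized product suggests a copy. She should then align copies and parent, including untranslated regions, and choose a restriction site that distinguishes the amplicons or primers whose 3' ends sit on differences. Blank lanes are expected only if no transcribed copy matches her primers.

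Question 3. What evidence would confirm the knockout?

She should run digested and undigested products from both genotypes. If only the parent is cut, wild-type tissue expressing both gives fragments plus an uncut band. Loss of those fragments in knockouts shows that the intact parental transcript is gone. Pure parental product checks that digestion is complete, although heteroduplexes in mixed samples can still resist cutting.

Because one band can contain both copies, she should sequence several knockout clones and match variants to loci to exclude polymerase errors. Truly parental sequence suggests contamination, misgenotyping or incomplete deletion. She should also confirm that the product requires reverse transcriptase and test for exon skipping with primers outside the deletion. Cap-dependent 5' RACE can show whether a copy makes its own capped transcript. None of this establishes whether the copies make protein or compensate.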